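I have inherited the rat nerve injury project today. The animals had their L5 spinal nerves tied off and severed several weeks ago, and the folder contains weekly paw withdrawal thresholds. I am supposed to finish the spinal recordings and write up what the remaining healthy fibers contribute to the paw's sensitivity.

Can I be sure that only healthy fibers remain connected? L5 can sprout past a ligature, carry sciatic impulses by two weeks and reach the paw a week or two later. Dividing distance by 4 mm/day gives me a rough earliest arrival. The first week's thresholds should be clear, but from about week three I must describe the input as possibly mixed.

Checking the knots will not settle this. I need the dissecting microscope to look for a translucent or whitening strand on the ventral side, especially as someone else did the surgery.

Above all, I need to free each stump and cut it, with all regrowth, at the old lesion. I will record on either side of that moment, since losing spontaneous L5 firing could itself shift dorsal horn excitability. Last, I will sample centrally cut filaments across most of the L5 dorsal root to confirm that sciatic stimulation evokes nothing.

Even if I find a bridge, I cannot claim that it caused the withdrawals.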